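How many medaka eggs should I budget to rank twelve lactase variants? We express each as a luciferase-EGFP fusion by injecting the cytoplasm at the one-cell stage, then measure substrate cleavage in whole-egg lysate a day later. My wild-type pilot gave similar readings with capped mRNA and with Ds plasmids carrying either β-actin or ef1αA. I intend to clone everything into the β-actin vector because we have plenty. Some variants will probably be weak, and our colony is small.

A budget based on that pilot would call for about three times the eggs you need and commit you to the wrong vector. Promoter and injection site interact. Your three constructs perform similarly in cytoplasm, yet moving to the yolk raises ef1αA activity about 3.5-fold, while β-actin slips and mRNA improves only slightly. The cytoplasmic convention serves expression in the embryo, whereas your lysate also collects protein made outside it.

Clone the variants into the ef1αA Ds vector. Deliver 2–4 nL into the yolk of one-cell eggs, using 10 ng/µL plasmid with 100 ng/µL Ac transposase mRNA. After a day at 28°C, homogenize 40 fluorescent eggs, yolk included, in 50 µL of buffer and clear the lysate.

Expect roughly two thirds to survive, somewhat fewer than usual, and nearly all survivors to fluoresce. That means budgeting about 65 eggs per lysate, or 780 for one round of twelve variants, plus controls. Subtract uninjected background and divide lactase activity by luciferase from the same lysate.

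The evidence for the gain is narrow, so first try wild-type lactase at both sites.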